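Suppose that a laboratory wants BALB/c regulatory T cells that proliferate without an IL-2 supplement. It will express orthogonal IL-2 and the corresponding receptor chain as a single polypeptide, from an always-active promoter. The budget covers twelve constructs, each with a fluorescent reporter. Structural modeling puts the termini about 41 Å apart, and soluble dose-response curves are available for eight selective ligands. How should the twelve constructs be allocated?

Begin by asking whether the available measurements match the intended use. The curves describe free molecules, whereas the design joins them for life. Joining raises local concentration, which predicts binding but not the duration of signaling. A receptor that is tightly engaged soon after synthesis may be internalized and lost, although this account has not been tested.

Spending the budget on the leading soluble ligands could thus buy twelve failures. In mouse Tregs, a variant nearly a hundredfold weaker in solution can sustain proliferation as a fusion, while its potent counterpart stays close to the starved baseline. It does not follow that weaker is always better.

A sensible allocation is three ligands (strong, intermediate and markedly attenuated) crossed with four linkers: a shorter and a longer version of both glycine-serine and CD25-derived types, within 15–26 residues. Test them without cytokine against starved and fed controls, measuring phospho-STAT5 at 15–18 hours after transduction and around day three. Choose by the rise in reporter-positive fraction from the first to the fifth day of withdrawal, verified by Bcl-2 and dye dilution.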